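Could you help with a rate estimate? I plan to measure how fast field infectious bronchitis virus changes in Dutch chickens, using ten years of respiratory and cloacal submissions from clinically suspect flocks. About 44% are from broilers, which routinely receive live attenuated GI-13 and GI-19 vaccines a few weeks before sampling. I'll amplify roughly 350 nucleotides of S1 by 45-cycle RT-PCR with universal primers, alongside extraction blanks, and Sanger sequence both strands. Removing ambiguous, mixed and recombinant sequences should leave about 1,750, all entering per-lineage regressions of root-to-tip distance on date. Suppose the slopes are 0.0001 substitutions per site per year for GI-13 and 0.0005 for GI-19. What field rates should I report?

The reagent I would look at first is the vaccine, because it does more than immunise. Live IBV vaccines replicate, spread between birds and can be shed for weeks, especially through the cloaca. Universal primers amplify them alongside field virus, and 45 cycles will pick up modest residual amounts, even when something else caused the illness. Extraction blanks will stay clean because this RNA really is in the bird.

Each vaccinated flock starts again from essentially the same seed stock, so a vaccine sequence from year ten has had only weeks to evolve, just like one from year one. These sequences form a flat band that pulls the regression towards zero. Your filters won't remove them, since vaccine alone gives a clean, non-recombinant read. Discarding mixed traces may even remove field infections in vaccinated birds.

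The effect is probably large. As a rough illustration, if half a lineage's sequences are vaccine, evenly spread over time, the slope is halved, and at 90% it falls tenfold. With 44% of submissions from recently vaccinated broilers, and layers and breeders usually receiving live vaccines too, such shares are plausible. Your slopes amount to only about 0.35 and 1.75 substitutions per fragment per decade, and their fivefold difference could simply reflect different vaccine shares. A share that changes over time could bias either slope in either direction.

I would report neither number as a field rate. Both describe a vaccine and field mixture, and both are probably underestimates. Compare every sequence with the vaccines used, check flock vaccination records, and set aside identical and near-identical sequences, trying several cutoffs because 350 nucleotides separate them imperfectly. Full S1 sequencing would help with borderline cases. Then refit within clearly field-derived clades and confirm temporal signal by date randomisation. If too little remains, as may happen for GI-13, report that its field rate cannot be estimated from these data.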